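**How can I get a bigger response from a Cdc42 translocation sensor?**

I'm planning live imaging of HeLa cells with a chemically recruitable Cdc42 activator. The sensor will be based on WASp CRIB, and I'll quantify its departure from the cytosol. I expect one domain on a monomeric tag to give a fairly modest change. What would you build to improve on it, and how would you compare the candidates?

The usual move is to repeat the binding domain, but two WASp CRIBs placed back to back are on the plasma membrane of these cells before you stimulate. You lose the cytosolic starting state that makes the single domain easy to read. The pair might have a stronger affinity for lipids, or might detect Cdc42 that is already active, particularly with an overexpressed activator around.

**Keep one CRIB and change the tag to dimericTomato.** This about doubles the response and partly prevents the premature localization. A CRIB on each side of the fluorescent protein also partly prevents it, though you gain less response.

To compare candidates:

1. Coexpress each with membrane-recruitable ITSN1(DHPH) and a membrane marker. Include your monomeric construct as the benchmark.
2. Record the resting cells and note any rim.
3. Add 100 nM rapamycin and record for about five minutes.
4. Drop cells whose marker shows a shape change, which can mimic relocation.
5. Subtract background and calculate cytosolic depletion as 100 × (1 − after/before). The dimer should lose around a third of its cytosolic signal.

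The dimer responds when endogenous Cdc42 is activated, and not when endogenous Rac or Rho is. WASp CRIB does bind overexpressed active Rac1, so do any specificity controls by activating the endogenous proteins.

If you also try a tandem with a new linker, its resting behavior isn't established. Image it unstimulated, with and without the activator construct. A rim that needs the activator suggests real Cdc42 activity. If the rim appears regardless, mutate both domains to abolish Cdc42 binding. A rim that survives is off-target binding, so abandon that design. A rim that vanishes points to Cdc42 or a related GTPase. Where GTPase binding explains the rim, keep the tandem if it still responds well to Cdc42 activation and not to Rac activation. Otherwise, go with the dimer.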